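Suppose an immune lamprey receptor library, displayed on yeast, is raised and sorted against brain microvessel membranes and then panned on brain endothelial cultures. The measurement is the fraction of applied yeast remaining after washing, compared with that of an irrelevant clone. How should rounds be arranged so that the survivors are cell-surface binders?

A culture retains yeast through cell binding, matrix binding and background sticking. The irrelevant clone estimates only background, leaving the first two mixed. Matrix binding matters, since these pools can initially give roughly threefold higher recovery on decellularized matrix than on cells.

Let a clone stick to a matrix plate with probability m and to a cell plate with probability c. Direct panning passes it in proportion to c. Taking only yeast left unbound by matrix changes this, ideally, to (1 − m)c. The penalty compounds with repetition, which argues for starting immediately and subtracting every round, though that schedule has not been tested against late or absent subtraction.

Use the target cells' own matrix. Treat roughly 90% confluent cultures with 5% dextran sulfate (about 500 kDa) for 4–6 days, decellularize without enzymes, and confirm that matrix remains. On blocked plates at 4°C, rock yeast over matrix for two hours, collect the unbound with two washes, and rock those over cells for two hours. Wash three times and recover. Repeat both stages each round, tracking output over input for each substrate.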